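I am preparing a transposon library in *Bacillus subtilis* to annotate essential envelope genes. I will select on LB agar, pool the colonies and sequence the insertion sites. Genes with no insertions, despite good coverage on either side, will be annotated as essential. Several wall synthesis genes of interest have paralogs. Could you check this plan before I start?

Missing insertions could reflect failed recovery. Routine agar yields no *murG* deletions in walled *Kitasatospora viridifaciens*, although mutants selected on high-sucrose L-phase medium (LPMA) later grow normally on it. Whether or not osmotic induction of a backup enzyme explains that, it is worth checking for similar behavior in *Bacillus*.

For each insertion-free wall gene, split a targeted knockout transformation between LB and complete LPMA, with serum, alongside a dispensable-gene control. Count PCR-confirmed deletions per colony screened, then test confirmed mutants on LB. Annotate these genes as candidates until that comparison is done.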